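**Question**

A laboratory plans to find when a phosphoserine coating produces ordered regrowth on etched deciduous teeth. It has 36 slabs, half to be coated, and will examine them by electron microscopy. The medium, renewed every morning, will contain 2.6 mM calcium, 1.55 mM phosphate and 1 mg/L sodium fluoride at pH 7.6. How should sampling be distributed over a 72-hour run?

**Model answer**

The schedule assumes that a strongly driven process delivers the same product sooner. Often it delivers less of that product, because harsher conditions also encourage losses or disorder. In dried blood spots, extending hot guanidine lysis overnight can make sparse malaria DNA undetectable, although the cause is unknown.

The resemblance is one of pattern: here the excess lies in concentration, and shortening the exposure is no established cure. Mineral may accumulate at every sampling time without ever becoming aligned. The laboratory would spend its slabs documenting that deposit and conclude that the coating never acts.

Strongly supersaturated buffer can leave both coated and uncoated enamel disordered, even with trace fluoride, probably because mineral precipitates spontaneously and overwhelms templated growth. The medium must therefore be settled before the time points. Use artificial saliva, replace it daily, and lengthen the run to about six days. Section six coated and six uncoated slabs on day three, looking for early order, and the same number on day six, looking for compact rods continuous with the enamel. Keep the remaining twelve incubating in case the coated layer is aligned but still thin.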